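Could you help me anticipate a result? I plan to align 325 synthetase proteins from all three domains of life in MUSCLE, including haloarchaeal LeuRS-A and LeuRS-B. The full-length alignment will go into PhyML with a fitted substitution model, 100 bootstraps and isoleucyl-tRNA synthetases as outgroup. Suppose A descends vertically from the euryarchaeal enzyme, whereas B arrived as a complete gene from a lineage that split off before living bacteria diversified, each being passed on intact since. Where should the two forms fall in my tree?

A gene tree follows the history of each gene, so the two forms should separate even though both now reside in haloarchaea. LeuRS-A shares its history with the other euryarchaeal enzymes. LeuRS-B carries the history of its donor, which I take to be an offshoot of the stem leading to living bacteria. It therefore shares the changes that accumulated along that stem before the donor split off, but lacks the later ones that unite the living bacterial enzymes.

Treating the whole protein as one unit could mislead if its parts had different ancestries, as they would after recombination between A and B. The tree might then place a mosaic at a compromise position. In your scenario, however, B arrived complete and both genes were inherited intact, so every segment of each has the same history. Domains may evolve at different rates, but they still reflect one underlying tree, and the full-length alignment gives you the most information about it.

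With the root on the isoleucyl-tRNA synthetases, expect the leucyl enzymes to divide into an archaeal and eukaryotic cytoplasmic side and a bacterial side. LeuRS-A should nest among the Euryarchaeota, in about the usual haloarchaeal position. The LeuRS-B sequences should form their own clade at the base of the bacterial side, as sister to the whole group of living bacterial enzymes and their organellar descendants.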